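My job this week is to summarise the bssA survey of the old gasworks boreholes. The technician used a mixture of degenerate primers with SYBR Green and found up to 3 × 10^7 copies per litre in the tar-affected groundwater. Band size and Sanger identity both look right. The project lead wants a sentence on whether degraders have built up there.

SYBR counts every double-stranded product, whichever gene the primers happened to copy. A good band and Sanger match could conceal many rare, unrelated sequences, so I cannot call this figure conservative. I need counts from clean boreholes on site and deep sequencing of high, low and clean products. As a sensitivity check, I will multiply each count by its proportion of verified bssA reads and see whether the excess over background holds. For now, my sentence will say that the apparent counts may be inflated and enrichment is unconfirmed.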